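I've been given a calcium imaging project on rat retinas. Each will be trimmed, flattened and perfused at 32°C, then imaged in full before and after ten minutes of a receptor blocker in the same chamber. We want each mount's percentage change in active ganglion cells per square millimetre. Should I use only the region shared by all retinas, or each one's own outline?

Trimming precedes measurement, and such steps can leave a skewed remainder. Fibrous seawater prefilters similarly remove some of the very bacteria being collected, probably by trapping them internally. With retinas, losing more of the thinly populated margin makes one mount look denser than another.

A false difference needs different coverage on the two sides of the comparison. Mine compares each mount with itself, with no cutting between readings. Both counts come from identical tissue, and its area cancels in the ratio.

Cropping to a shared region would only cost me cells. I'll draw one outline per mount, apply it to both recordings, and report each preparation's percentage change.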